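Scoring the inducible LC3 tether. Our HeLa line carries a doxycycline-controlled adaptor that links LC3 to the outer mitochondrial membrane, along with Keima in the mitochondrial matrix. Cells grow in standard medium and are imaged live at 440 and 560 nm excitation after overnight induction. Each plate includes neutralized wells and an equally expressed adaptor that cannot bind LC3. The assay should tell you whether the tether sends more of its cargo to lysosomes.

1. Confirm what the cargo is. Forcing lipid droplets into lysosomes can weaken acidification and provoke exocytosis, so droplet experiments need a pH-independent delivery count and an export check. This adaptor delivers mitochondria, which impose no comparable load of neutral lipid. Ordinary ratio thresholding is appropriate.

2. Subtract background and segment on the sum of both channels, so that neutral and acidic structures both enter the mask.

3. Calculate R = I560/I440 for each masked pixel. Taking a ratio cancels differences in the amount of reporter.

4. Place the cutoff at the 99th percentile of R in the neutralized wells. Keep the cutoff and acquisition settings fixed across the plate, so that scores are comparable.

5. For each cell, divide the area above the cutoff by the total Keima area. Use area because a mitochondrial network does not separate into countable units.

6. Compare the active and nonbinding adaptors across independent platings, which controls for doxycycline and adaptor expression. Report a reproducible rise as increased mitochondrial delivery to lysosomes.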